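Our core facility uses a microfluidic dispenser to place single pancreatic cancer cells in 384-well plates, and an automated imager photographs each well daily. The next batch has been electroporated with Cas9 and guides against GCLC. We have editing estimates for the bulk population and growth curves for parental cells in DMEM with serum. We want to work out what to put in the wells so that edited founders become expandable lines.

Most people would try ferrostatin-1, since GPX4 needs glutathione. But a colony appears only if its founder escapes the main cause of death, here largely apoptosis, so ferroptosis protection is unlikely to suffice. Nor can glutathione ethyl ester be assumed to replenish the cells. A colony also takes weeks of division, whereas plain glutathione alone buys days. Therefore, fill wells with medium containing freshly dissolved 3 mM reduced glutathione plus 100 µM β-mercaptoethanol, an empirical pairing, and maintain both. Other labs report mixed outcomes, so verify colony formation at days 10 and 17.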